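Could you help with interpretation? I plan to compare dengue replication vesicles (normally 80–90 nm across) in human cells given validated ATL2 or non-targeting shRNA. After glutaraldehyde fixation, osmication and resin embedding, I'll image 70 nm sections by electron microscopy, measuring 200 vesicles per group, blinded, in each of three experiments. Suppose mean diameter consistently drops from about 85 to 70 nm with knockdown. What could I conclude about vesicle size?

I start with what is being measured: osmium-stained membrane outlines, projected through a slice about as thick as one vesicle. Some slices contain a vesicle's equator and show nearly its full width, while others contain only a smaller, fainter cap. Mean profile diameter will therefore tend to underestimate true diameter.

Could that create a 15 nm difference? If ATL2 knockdown left the vesicles unchanged, the knife would sample both groups in the same way, and I would expect matching distributions. For a rough estimate, treating vesicles as spheres and counting every cap at its widest point, true diameters of 85 and 70 nm give means of about 75 and 62 nm. Both are underestimated by 11–12%, and by less if faint caps are missed. The difference in bias is around one percentage point, far too little to explain an 18% drop.

I also wonder whether other round profiles could be counted, since ATL2 depletion reshapes the ER. Virions of about 50 nm or small transport vesicles would lower the mean, but 50 nm objects would have to make up over 40% of the knockdown sample to explain it. That seems unlikely when replication vesicles are identified as relatively lucent profiles within ER cisternae, distinct from dense virions. Processing shrinkage should be shared by samples prepared together.

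I would conclude that ATL2 knockdown makes dengue replication vesicles smaller, with mean measured diameter falling by about 15 nm, or 18%. If they remain roughly spherical, that corresponds to roughly 45% less volume. I would report 85 and 70 nm as profile diameters in fixed, embedded sections, while treating the relative reduction as a real change in size.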